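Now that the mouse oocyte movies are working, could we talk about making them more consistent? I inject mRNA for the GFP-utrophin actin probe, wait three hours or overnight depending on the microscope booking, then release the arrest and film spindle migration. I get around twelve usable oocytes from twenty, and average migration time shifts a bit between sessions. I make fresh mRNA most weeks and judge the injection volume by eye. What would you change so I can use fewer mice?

I would fix the expression time first. Three hours versus overnight changes both probe level and time spent in arrest, and excess GFP-utrophin can stabilise the actin network that moves the spindle. Injection volume and mRNA batch are the next suspects.

1. Choose one interval that you can always book. Three hours works if the signal is adequate. Overnight with less mRNA is better if morning slots are more dependable.
2. Make one large batch of capped, polyadenylated mRNA, check it on a gel and store single-use aliquots at −80 °C. Compare each replacement with the old batch before it runs out.
3. Calibrate each needle by measuring a droplet in oil. Aim for a fixed volume of 5 to 10 pl, corresponding to a diameter of about 21 to 27 µm. Co-injected red fluorescent dextran reports the relative dose.
4. Titrate once, splitting pooled oocytes between your current concentration, a third and a ninth. Keep the lowest that shows the meshwork, and check polar body timing against uninjected siblings.
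5. Use mice of one strain and age with consistent priming, and select fully grown oocytes with a central germinal vesicle. Wash out the inhibitor identically and confirm 37 °C in the imaging drop itself.
6. Time migration from each oocyte's nuclear envelope breakdown. Record speed and starting distance too, since an off-centre spindle has less far to travel.

Before using more animals, plot migration time against starting brightness in existing movies with matching settings, marking the short and overnight groups. A trend with brightness points to probe dose, while a gap at equal brightness suggests time in arrest. If neither appears, check temperature and medium.

Twelve usable oocytes from twenty is respectable, so the savings will come mostly from needing fewer repeats. Split each mouse's oocytes across conditions and film them together, so that session shifts largely cancel. Then use the variation in those paired differences to calculate how many mice you need.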